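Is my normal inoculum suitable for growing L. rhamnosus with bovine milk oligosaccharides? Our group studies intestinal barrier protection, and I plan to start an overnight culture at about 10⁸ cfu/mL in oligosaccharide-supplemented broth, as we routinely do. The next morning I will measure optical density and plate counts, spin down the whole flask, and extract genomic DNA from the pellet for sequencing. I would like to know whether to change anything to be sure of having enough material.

Your normal inoculum is fine.

There is a situation in which starting this heavily causes trouble. When live L. rhamnosus and milk oligosaccharides are placed on T84 monolayers and challenged overnight with toxin A, protection is greatest from 10⁵ cfu/mL and disappears above 10⁷. Anyone measuring that effect needs to compare tenfold inocula of the combination under challenge, or they may wrongly conclude that it does nothing.

Your flask, however, is going into a DNA extraction. All you need from it is enough cells. The loss of protection concerns what happens to an epithelial barrier, and although its cause is unknown, it gives you no reason to expect a poor pellet. A batch culture grows until nutrients or accumulated acid limit it, and a heavier start generally just gets there sooner.

Go through your ordinary routine:

1. Streak the stock and grow a starter from a single colony, so that you sequence a pure culture.
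2. Inoculate the supplemented broth at your customary density, and incubate an uninoculated portion alongside it as a sterility check.
3. Grow it overnight under the conditions you normally use for this strain. Expect the broth to become acidic, as it does when lactobacilli ferment sugars.
4. Read the optical density against the uninoculated broth, diluting into the instrument's linear range if necessary, and plate your dilutions for counts and purity.
5. Pellet the culture and divide it into portions that fit your extraction kit's stated capacity, since overloading can reduce recovery.
6. Use the kit's lysis procedure for Gram-positive bacteria, and then check DNA quantity and integrity against the sequencing facility's requirements.

If you need more DNA, process more pellet portions or grow a larger volume. A series of starting densities would add work without answering any question you have, so set up the flask as planned.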